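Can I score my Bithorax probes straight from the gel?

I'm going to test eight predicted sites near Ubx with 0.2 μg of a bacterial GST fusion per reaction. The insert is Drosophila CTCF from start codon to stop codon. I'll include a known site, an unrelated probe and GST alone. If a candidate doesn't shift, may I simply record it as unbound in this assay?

Check your three controls first, and if they behave, yes. Negatives need repeating when they come from CTCF's 11 zinc fingers alone, which miss some Bithorax sites that the intact protein binds at the same mass. Your insert covers the entire coding sequence, so you already have the reagent that a repeat would call for.

Describe shifted probes as bound in vitro, leaving occupancy in cells to a ChIP experiment. Go ahead with the eight probes and record those that don't shift as unbound under your conditions.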